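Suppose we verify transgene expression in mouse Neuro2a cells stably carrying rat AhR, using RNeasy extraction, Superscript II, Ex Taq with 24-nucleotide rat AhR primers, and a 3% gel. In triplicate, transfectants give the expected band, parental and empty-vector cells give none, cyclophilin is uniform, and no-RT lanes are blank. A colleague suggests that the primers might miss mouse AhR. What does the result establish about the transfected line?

The question is whether anything besides transgene RNA could produce a band only in the transfectants. RNeasy columns can carry over genomic DNA, and an integrated cDNA would give the same product as its transcript. However, that DNA would also amplify without Superscript II, and the no-RT lanes are blank. DNA sufficient to explain the band is therefore very unlikely.

Reverse transcriptase and its buffer can inhibit PCR when carried over, and extraction can lose RNA, but uniform cyclophilin shows that the negative samples contain amplifiable cDNA. Ex Taq and the primers could generate dimers or misprimed products, but these should appear in the controls too, as should contamination from shared water or reagents. A 3% gel resolves short products well, and the empty-vector lane excludes a product caused by the backbone or selection.

The colleague may be right about the primers. Rat and mouse AhR are similar, but a few mismatches, especially near a 3′ end, could prevent a 24-nucleotide primer from amplifying the mouse sequence. That would matter for a claim that Neuro2a cells lack endogenous AhR. It does not weaken verification of the transgene, because rat specificity makes the band easier to attribute. If the primers do recognise mouse AhR, the alternative would require the endogenous gene to have switched on only in cells given the rat construct, which is far less likely than transcription of the construct itself.

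The result establishes that the transfected line expresses rat AhR mRNA, so the verification stands. It does not measure receptor protein or activity, and it leaves endogenous mouse AhR expression as a separate question.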